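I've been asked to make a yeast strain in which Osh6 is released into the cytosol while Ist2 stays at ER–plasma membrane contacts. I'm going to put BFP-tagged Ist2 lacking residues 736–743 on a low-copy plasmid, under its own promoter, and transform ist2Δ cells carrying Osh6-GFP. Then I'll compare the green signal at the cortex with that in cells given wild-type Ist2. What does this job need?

I remember that tagged Ist2 can mislocalize and look aggregated when its plasma-membrane-binding end, residues 878–946, is removed. Labs differ on that result, so I would image such a truncation before trusting it. My deletion, though, takes just eight residues from the Osh6-binding region. The transmembrane domain and the C-terminal anchor both remain, and this is the usual binding mutant. I'll build it as planned, measure cortical Osh6 against the wild-type control, and read a drop as loss of binding to Ist2.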